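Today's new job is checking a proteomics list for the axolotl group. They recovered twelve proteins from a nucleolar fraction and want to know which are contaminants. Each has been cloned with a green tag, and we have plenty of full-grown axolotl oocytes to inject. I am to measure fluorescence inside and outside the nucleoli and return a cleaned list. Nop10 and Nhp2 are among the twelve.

The standard screen would discard anything that fails to light up nucleoli, but that could throw out real residents. It asks newly made protein to enter long-established structures, where its places may be taken and seldom vacated. In Xenopus oocytes, Nhp2 and Gar1 fusions pass this test, yet their partners Nop10 and Dkc1 show no detectable accumulation. Dkc1 does localize in embryos, where complexes are presumably being assembled afresh.

So I will first flag candidates that belong to stable, early-assembling cores and express those in embryos too, imaging once nucleoli have formed. Gar1 will be my positive control. My score will be nucleolar over nucleoplasmic intensity, after background subtraction, in unwashed nuclei. Any other intact, nuclear fusion scoring around one or less while Gar1 works also goes into embryos. Extra mRNA is unlikely to free an occupied site.

The frog evidence is limited, and I cannot assume embryos will work for Nop10 or that axolotls behave identically. I will pilot dose and timing, and label oocyte negatives "unresolved" in the meantime.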